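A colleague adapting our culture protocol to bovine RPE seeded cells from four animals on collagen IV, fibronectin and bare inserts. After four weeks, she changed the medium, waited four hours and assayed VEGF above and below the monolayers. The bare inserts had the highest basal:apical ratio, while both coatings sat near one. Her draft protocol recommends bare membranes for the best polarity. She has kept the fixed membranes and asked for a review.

The recommendation needs evidence from the cells themselves. Over four hours, properly polarized RPE on a coating can give equal or apically biased VEGF readings, which hands bare inserts an apparent win. The coating might retain basal VEGF, or the collection might end before apical clearance matters. Both explanations are untested, and the concern comes from porcine cells, so her membranes are the way to check it in cattle.

She should cryoprotect them in sucrose, cut 10 µm frozen cross-sections, stain bestrophin-1 (BEST1) and nuclei, and image at about 63×. For each cell surface, she should divide summed fluorescence by signal area, then divide the basolateral value by the apical value. An index above one indicates correct polarity.

The protocol should recommend the surface with the highest mean index across animals, provided its junctions are continuous. If the gaps fall within the variation between animals, resistance, morphology and culture success should decide. Her VEGF ratios can stay as supporting data, but they should not disqualify a coating with basolateral BEST1.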